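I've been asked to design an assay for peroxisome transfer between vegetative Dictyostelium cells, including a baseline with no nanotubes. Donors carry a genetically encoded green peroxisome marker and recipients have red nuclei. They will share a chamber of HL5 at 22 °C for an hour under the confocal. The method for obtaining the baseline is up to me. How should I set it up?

Dye leaking into recipients is the familiar hazard, but an encoded marker means I have no dye to leak.

The delicate part is making a structure absent. My instinct is to poison its main building block with whatever works in other cells. Yet losing that block needn't mean losing the structure, if the cell has another way to brace it. The baseline would then include the very process I want to isolate.

Mammalian habit would lead me to latrunculin. In these amoebae, though, 10 µM latrunculin B takes tubes from about one per hundred cells to about 25, with microtubules possibly doing the bracing. They appear in 5 µM latrunculin A too. Subtracting such a baseline could erase real transfer.

I'll use 50 µM cytochalasin D. I couldn't have deduced this from its target, but it leaves tubes undetectable even when latrunculin B is there. My chambers will contain vehicle, cytochalasin D, latrunculin B, and both. With stocks of 20 mM cytochalasin and 10 mM latrunculin, all need bringing to 0.35% DMSO. I'll pretreat for 20 minutes, leave the drugs in, and count tubes live. Provided latrunculin alone gives many and both cytochalasin chambers essentially none, I'll subtract the cytochalasin-only baseline and label the result cytochalasin-sensitive transfer.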